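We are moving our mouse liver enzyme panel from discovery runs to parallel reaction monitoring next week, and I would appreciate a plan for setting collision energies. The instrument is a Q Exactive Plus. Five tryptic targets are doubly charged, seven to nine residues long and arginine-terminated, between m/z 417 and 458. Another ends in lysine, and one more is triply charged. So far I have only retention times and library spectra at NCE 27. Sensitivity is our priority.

A fragment's peak area reflects how many of those ions form and how many survive. Short peptides with a mobile proton appear to break so readily that added energy soon costs more fragments than it creates. Expect your five similar targets to favor a direct collision energy of 10-12. Your library setting converts to about 20-22, so a search centered there would probably miss their maxima.

Make the first injection at 10, the lowest available value, and go up by 2 each time until the areas have clearly decreased. Follow each target's ten or so strongest fragments, both separately and as a sum. The first point may well be the highest. Label that result as instrument-limited, because the real optimum could lie beneath it.

Use liver digest to find a clean quantifier for each peptide, take the energy from that ion's curve, and make sure the qualifiers still support ratio checks. Finish with triplicates against NCE 27.

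The expected range is lightly tested and does not cover your lysine-terminated or triply charged targets. Scan those without assuming where they will peak.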